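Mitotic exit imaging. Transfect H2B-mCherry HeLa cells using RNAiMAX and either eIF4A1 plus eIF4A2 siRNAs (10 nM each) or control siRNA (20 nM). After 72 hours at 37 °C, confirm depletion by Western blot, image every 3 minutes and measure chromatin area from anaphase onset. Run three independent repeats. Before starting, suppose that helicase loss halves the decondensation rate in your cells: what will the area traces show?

Let's put time from anaphase onset along the bottom and chromatin area up the side, following each daughter mass separately. We start small, perhaps with a dip as the chromosome arms draw together in late anaphase. Then the area rises over tens of minutes as the chromatin unpacks and the nucleus reforms.

Could we lose the cells we need? These helicases drive translation initiation, so three days of depletion may slow proliferation, and the cells still dividing may retain more protein than the blot suggests. To erase the difference, though, nearly all those divisions would have to come from cells that escaped knockdown. RNAi against such abundant proteins is usually partial, and we are supposing that our cells do decondense at half speed. The likely cost is that we image more fields to collect enough anaphases.

Could area miss the change? It is a projection, so it also responds to orientation and to flattening as the daughters spread. Depleted cells would need to flatten much more than controls, at just the right time, to cancel a twofold slowing, and we have no reason to expect that. Our sampling is also ample. If a given expansion takes roughly 20 minutes in controls and 40 after depletion, we have about seven frames against thirteen.

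So we draw two traces that begin close together and separate through telophase, with the depleted trace climbing at roughly half the control slope. Counting from the start of expansion, it takes about twice as long to achieve the same increase, leaving smaller chromatin areas at matched times. A slower rate alone does not imply a lower final area, so the gap may narrow once the controls level off. The traces will show the delay, though they won't by themselves tell us whether the helicases act directly on chromatin or through translation.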